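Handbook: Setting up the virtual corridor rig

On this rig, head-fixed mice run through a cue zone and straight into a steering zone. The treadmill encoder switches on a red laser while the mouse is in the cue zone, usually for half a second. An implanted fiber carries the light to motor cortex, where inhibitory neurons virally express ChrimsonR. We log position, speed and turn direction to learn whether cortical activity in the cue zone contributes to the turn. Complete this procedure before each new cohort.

1. Set 10 Hz, 2 ms and 635 nm, with 2 mW leaving the patch cable. Cortex can stay quiet much longer than opsin and GABA-A kinetics predict, so the customary 40 Hz may silence the steering zone too.
2. Make awake optrode recordings at the cohort's expression age, because support for these defaults is limited. Run about 20 sweeps each at 5, 10, 20 and 40 Hz, with 4 s of baseline, a train lasting one zone crossing, and several seconds of recovery.
3. Score suppressed units as 1 − (train rate / baseline rate). Inspect firing between pulses, rebound and recovery time, since the score hides timing.
4. **Adopt the lowest frequency that nearly abolishes firing and allows recovery early in the steering zone.** Otherwise, impaired steering could be blamed on cue processing. Adjust power or width if none qualifies, as tapering may not help.
5. Repeat for each target, because regions differ. Begin at 20 Hz in superior colliculus.
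6. Interleave illumination between runs to detect nonspecific effects. Normal turns here do not prove prompt recovery.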